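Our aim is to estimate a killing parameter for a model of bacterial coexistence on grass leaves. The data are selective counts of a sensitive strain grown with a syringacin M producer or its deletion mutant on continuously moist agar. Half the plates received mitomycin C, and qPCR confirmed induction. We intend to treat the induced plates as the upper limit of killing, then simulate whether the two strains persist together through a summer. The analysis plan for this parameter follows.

These cultures never dried, although summer leaves do. Induced producers probably retain syringacin M, so the proposed upper limit could be falsely near zero. We will instead grow both mixtures on discs for 16 hours, dry them for 4 hours at about 33% relative humidity to release the protein, and regrow them unrinsed on fresh calcium-supplemented medium until hour 48. We will fit killing per drying cycle from log10(sensitive CFU with mutant / sensitive CFU with producer), alongside undried controls. Whether this estimate transfers to living leaves needs checking on plants.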